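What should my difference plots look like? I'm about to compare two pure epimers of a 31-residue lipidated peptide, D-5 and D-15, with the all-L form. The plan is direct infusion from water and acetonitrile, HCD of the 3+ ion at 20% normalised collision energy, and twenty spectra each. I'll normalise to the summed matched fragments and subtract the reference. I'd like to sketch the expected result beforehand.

Any sketch would assume that a structural change shows through whichever form of the molecule you select. But detecting all the expected pieces is a separate matter from detecting a change in their proportions. A measurement can do the first well and fail at the second, giving a convincing negative for a real difference.

The form you have selected is 3+, and I would expect good ladders with no dependable site marker for either epimer. You might then blame the synthesis or abandon the method. In the peptide of this type for which the behaviour is known, locating the residue takes the 4+ precursor. That can't be deduced from proton mobility, which would seem to favour the lower charge, and its cause is unknown.

Change the isolation to 4+, keep your energy and replication, and plot the doubly charged y ions separately. For D-15, sketch a positive peak at cleavage one or two bonds C-terminal to the residue, around y16 or y15. Test it against replicate scatter and read it as a window of about three residues. For D-5, sketch no clear peak even from 4+, because the marker is known only for positions of roughly 11 to 21. Judge your setup by whether D-15 gives its increase from 4+.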